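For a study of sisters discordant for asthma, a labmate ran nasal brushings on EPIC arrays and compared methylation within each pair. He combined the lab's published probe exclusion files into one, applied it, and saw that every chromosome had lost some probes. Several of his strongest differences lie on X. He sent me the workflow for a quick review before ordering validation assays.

The combined file cannot show that X was screened for variants. Cross-reactive entries could explain all its X losses, as with Chen 2013, whose polymorphic list skips both sex chromosomes. Nor can the array-wide percentage supply the answer. Separate the files and count each one's unique probes by chromosome against the EPIC manifest. If the variant list lacks X, refilter with a recent annotation that includes it before ordering anything. Around 150–180 X probes is the 450K benchmark for allele frequencies exceeding 1%, so establish the EPIC figure directly.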